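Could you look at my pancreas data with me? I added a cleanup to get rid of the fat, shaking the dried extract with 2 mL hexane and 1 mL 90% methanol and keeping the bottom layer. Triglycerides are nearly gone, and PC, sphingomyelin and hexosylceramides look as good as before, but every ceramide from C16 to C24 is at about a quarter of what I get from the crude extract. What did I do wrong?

Most likely your methanol was too wet, and your ceramides went out with the hexane. They lack the large polar headgroup that holds PC, sphingomyelin and hexosylceramides in aqueous methanol, so even a few percent water pushes them into the upper layer, short and long chains alike.

To check, dry some of the upper layer, redissolve it in isopropanol and run it well diluted beside the lower layer and crude extract. If the ceramides aren't there, rinse the original tube with 2:1 chloroform/methanol and run that too. If they were left on the glass, warm and sonicate the film in the hexane before adding methanol. If they're in neither place, spike a standard into the finished sample to test for ion suppression or poor solubility in your injection solvent.

For the next batch, keep your volumes but use methanol with 2% water, measured accurately. That still removes most triglyceride and keeps much more ceramide, though not all. Try 0%, 2% and 5% on pooled extract, analyze both layers, and choose the least water that removes enough fat. If you need more ceramide, shake the solvents together beforehand to saturate both phases, extract the hexane three or four times with 1 mL of the methanol phase, and pool the bottom layers. Don't wash the pool with more hexane, and check that the extra triglyceride carried along is tolerable.

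If recovery stays poor or varies with fat content, switch to a silica cartridge. Load in hexane, remove triglycerides with 9:1 hexane/diethyl ether, then elute with 2:1 chloroform/methanol followed by methanol containing about 5% water. Or, since you can already measure ceramides in the crude extract, simply reserve an aliquot for them.

Whichever you choose, add labeled C16 and C24 ceramides before extraction and confirm that they track the endogenous ones. They correct for losses but can't restore sensitivity. If you kept the hexane layers, back-extract them with 98% methanol to rescue these samples. I wouldn't just multiply the existing results by four, since recovery may differ between fatty and lean pancreases.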